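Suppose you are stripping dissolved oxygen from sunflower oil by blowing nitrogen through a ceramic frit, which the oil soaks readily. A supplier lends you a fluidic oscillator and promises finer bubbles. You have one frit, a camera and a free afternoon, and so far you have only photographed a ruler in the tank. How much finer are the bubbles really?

Take all your steady pictures first, before that frit ever feels a pulse, even a warm-up. In thick, wetting liquids, oscillation probably pulls liquid into the pores, and steady bubbles afterward can be roughly a quarter to nearly half smaller. That lasts half an hour, or possibly until you dry the frit. Switch back and forth, and you shrink your own control and shortchange the oscillator. So start dry, finish the baseline, then oscillate at equal mean flow. The evidence is thin, so check by returning to steady flow last, keeping those pictures separate.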